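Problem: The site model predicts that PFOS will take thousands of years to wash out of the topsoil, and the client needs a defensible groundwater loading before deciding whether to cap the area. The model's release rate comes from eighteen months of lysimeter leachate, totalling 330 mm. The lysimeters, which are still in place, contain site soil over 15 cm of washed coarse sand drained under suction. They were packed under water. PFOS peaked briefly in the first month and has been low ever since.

Likely cause: The release rate may describe what escapes the sand. Air-water interfaces in a drained bed store PFOS, delaying it by roughly 65 mm of drainage per centimetre. Using leachate alone then makes soil release too small and depletion too slow. The early peak may reflect saturated packing and does not establish that the main breakthrough has passed.

Diagnosis: Estimate the bed's water content θ from its retention curve, flow rate and outlet suction. Obtain interfacial area per volume from A = (ρg/γ)∫h dθ, integrating suction head h from θ to saturation, with water density ρ, gravity g and surface tension γ. Calculate breakthrough drainage as D = L(θ + KA), where L is thickness. For PFOS below about 1 mg/L, start with an interfacial partition coefficient K of 0.15 cm, then try 0.03 to 0.6 cm.

With θ = 0.07 and A = 43 cm⁻¹, this bed needs nearly 1,000 mm, three times the drainage collected. Support for these values is limited, so confirm the storage directly.

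Remedy: Dismantle a unit and extract its sand without discarding the pore water. Draw up a mass balance for soil, sand and leachate. Add the sand's PFOS to the leachate's, then divide by area and elapsed time to obtain the average soil release. Rerun the depletion and groundwater calculations from that source term before advising on the cap. If other units continue, model their beds explicitly and allow years for breakthrough.

Prevention: Keep D below about a tenth of expected drainage. For short runs, place soil directly on fine stainless mesh over a perforated plate, or use minimal coarse gravel if a bed is essential. Pack without saturating. The mesh arrangement has not been validated, so compare PFOS and conservative tracer breakthrough at realistic unsaturated flow. Saturated or high-volume recovery checks can miss the fault.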